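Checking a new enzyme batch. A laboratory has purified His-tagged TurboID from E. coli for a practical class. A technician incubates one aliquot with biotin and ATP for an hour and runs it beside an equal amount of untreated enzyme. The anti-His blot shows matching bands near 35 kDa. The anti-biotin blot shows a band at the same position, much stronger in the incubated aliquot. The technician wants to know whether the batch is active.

The batch is active, and this blot is enough to show it. An enzyme-only test misleads when the enzyme is unfused AirID, which gives no detectable self-biotinylation band even when it works and must be tested on an acceptor-tagged substrate or a known partner. This batch, however, is TurboID, which was evolved by selection for self-labelling. Read the blot in the ordinary way: match the biotin band to the tag band, confirm equal loading, and take the gain in signal during incubation as evidence of catalysis.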